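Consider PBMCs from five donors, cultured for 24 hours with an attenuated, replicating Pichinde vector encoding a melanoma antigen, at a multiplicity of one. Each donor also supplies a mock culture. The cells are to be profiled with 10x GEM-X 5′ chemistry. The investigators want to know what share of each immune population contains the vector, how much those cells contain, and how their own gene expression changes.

A molecule enters a count matrix only if it is reverse transcribed, sequenced and assigned to a gene. Approximately, then:

Expected counts = molecules present × capture probability × sequencing probability × assignment probability.

Arenavirus RNAs lack poly(A) tails, which tempts us to set capture to zero and design special primers. That premise is wrong. Oligo-dT does capture them, possibly at internal sites, and well enough to mark around one monocyte in three under these conditions. The supplied primer can therefore stay, and existing libraries are worth reanalysing.

Sequencing probability depends on depth, so aim for 30,000 or more reads per cell.

The factor that really is zero is assignment, as long as the reference is purely human. Restore it by adding NP, GP, L, Z and the antigen's coding sequence as annotated genes, then aligning exposed and mock samples alike.

Defining a positive as a cell with any vector gene detected gives, for each donor and type:

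Positive fraction = positive cells ÷ total cells.

Small denominators make this noisy. If dendritic subsets matter, enrich for HLA-DR before loading, and still expect just dozens of each per 3,000 cells. The fraction also ignores load, so separately report NP counts normalized to cell depth among positives.

Observed counts include ambient RNA as well. Mocks should be negative, but they contain no vector to leak. Background must therefore be judged from exposed samples' empty droplets and lymphocytes, with a higher threshold if it is appreciable. Signal should concentrate in monocytes and dendritic cells.

These calls yield three groups for comparing host responses within each type: positive, exposed negative and mock.

Because capture probability is unknown, negatives may include infected cells, while positives need not produce virus. Custom primers become worthwhile if counts stay poor despite independently demonstrated infection. Other chemistries, other viruses, non-replicating vectors and in vivo material each require a pilot.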